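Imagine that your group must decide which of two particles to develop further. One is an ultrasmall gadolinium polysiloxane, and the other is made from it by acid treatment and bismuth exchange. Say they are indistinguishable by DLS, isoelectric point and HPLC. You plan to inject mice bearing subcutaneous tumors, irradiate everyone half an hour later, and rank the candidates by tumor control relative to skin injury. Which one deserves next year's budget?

Before you can rank them, you need to know where each one is when the beam comes on. Heavy elements amplify dose in whatever irradiated tissue holds them, so both halves of your score depend on timing.

You might think that particles so alike on the bench must travel alike. But in tumor-bearing mice, a bismuth-exchanged polysiloxane can match on all three tests and still circulate longer, load the liver more heavily and sit in the tumor for a day. Its parent drains away within hours. At half an hour, you could be catching one near its tumor peak and the other while much of it is still in the blood. Your ranking would then mix the merits of the particle with those of the schedule.

So here is what you do. Give both intravenously, at the same mass dose. At one hour, four hours, twenty-four hours and seven days, take three mice from each group and collect blood, tumor and major organs. Take the overlying skin too, since you are scoring it, and sample uninjected mice for your baseline. Weigh everything, microwave it in 69% nitric acid, and measure gadolinium and bismuth by ICP-MS. Then draw metal per gram against time for each tissue.

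Now give each candidate its own appointment. The one that passes quickly through the tumor gets irradiated at peak uptake. The one that stays gets irradiated after the blood has cleared, while the tumor level is still high. That is a practical rule, though whether waiting beats treating early remains an open question.

Expect to start near thirty minutes for the parent and twenty-four hours for the derivative. Fix those times from your curves, run the tumor and skin comparison at those times, and award the budget on that result.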